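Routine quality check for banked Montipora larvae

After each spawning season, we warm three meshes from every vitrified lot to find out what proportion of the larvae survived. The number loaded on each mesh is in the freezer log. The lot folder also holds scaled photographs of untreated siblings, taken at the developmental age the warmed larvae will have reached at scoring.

1. After 24 hours, tally only forward swimmers of normal shape, because even debris can have beating cilia.
2. Measure roughly 100 random swimmers and 100 untreated siblings. Larvae can apparently fracture into convincing miniatures, which inflate the tally.
3. Convert outlines to volumes, using π × length² × width/6, because length alone understates tissue loss.
4. Log swimmers as a percentage of larvae loaded, together with the ratio of median volumes, so readers can judge both.
5. If volumes have dropped clearly, mark the percentage "swimmer yield", since several swimmers may come from one larva.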